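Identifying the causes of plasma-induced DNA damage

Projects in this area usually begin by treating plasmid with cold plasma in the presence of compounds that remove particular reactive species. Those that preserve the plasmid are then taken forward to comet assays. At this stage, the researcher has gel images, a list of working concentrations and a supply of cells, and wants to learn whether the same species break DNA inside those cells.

Comparing exposed cells with and without scavenger is insufficient, because damage from the scavenger can conceal its protection. Step 1 matters most.

1. Test every scavenger and solvent on unexposed cells, beside buffer and a positive control. Match cell type, concentration, embedding, duration and temperature. Plasmid cannot substitute, as it lacks metabolism, membranes and nucleases. Carboxy-PTIO alone can leave lymphocytes with a visual damage score near 60%, which plasma does not alter. That estimate has limited support and no established mechanism, and other cells and endpoints can show no harm or some protection. Experience with millimolar ascorbate is also mixed. Check both locally.

2. Reduce concentration or incubation time whenever damage exceeds buffer beyond replicate variation. Recheck plasmid protection, because a gentler condition may no longer work, and change scavenger if both requirements cannot be met. Avoid concentrated DMSO, which injures cells and can dissolve agarose.

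3. Collect at least three independent time courses with scavenger and matched vehicle, including zero exposure. Stay below the scoring ceiling, since saturation conceals differences.

4. Graph uncorrected damage, because the shape guides interpretation. An elevated, level curve points to the reagent. A normal baseline with a reduced slope shows protection. Overlap with vehicle throughout shows no protection, and only this justifies examining uptake, depletion or an irrelevant target.

5. Compute protection as 1 − (S − S₀)/(V − V₀) only when baselines are low and alike. S and V denote exposed scavenger and vehicle scores, and S₀ and V₀ their unexposed counterparts. The restriction exists because a toxic compound's flat curve would yield complete protection.

6. Corroborate the result with an unrelated scavenger or a direct measurement, because few scavengers are specific.

7. Record the cellular role as undetermined if the scavenger-only control is absent or elevated. State that reagent damage is possible or observed, and confine plasmid conclusions to naked DNA, so readers do not mistake the result for a negative.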